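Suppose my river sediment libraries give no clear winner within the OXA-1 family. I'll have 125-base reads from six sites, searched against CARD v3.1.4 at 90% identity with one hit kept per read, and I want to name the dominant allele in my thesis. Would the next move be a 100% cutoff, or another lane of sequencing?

Best answer: Both moves assume that the competing references differ somewhere within the reads they share. When one record is merely an excerpt of another, those reads match both perfectly. Stricter matching preserves the tie, and more data supplies more ties.

Your database contains two excerpts of OXA-4, named OXA-33 and OXA-140. One dominant allele can thus resemble a mixture, with its real name far down the table.

Work on the references before buying a lane. Align the family, check lengths, and pool each fully contained entry with its longer allele. Strong counts for those two suggest OXA-4, so don't settle on OXA-1 for its familiarity. Then assemble each site's reads and compare the predicted gene with complete references. Map the reads back, looking for even coverage and for mixed bases that would reveal a real second variant. Name the allele only if the complete gene distinguishes it.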